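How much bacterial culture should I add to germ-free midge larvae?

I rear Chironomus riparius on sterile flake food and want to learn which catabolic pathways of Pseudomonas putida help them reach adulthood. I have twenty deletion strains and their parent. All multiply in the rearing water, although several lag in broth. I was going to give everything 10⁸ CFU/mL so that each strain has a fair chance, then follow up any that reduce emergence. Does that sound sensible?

Inoculating heavily to even out growth is the common choice, but it invites false negatives. Larvae digest bacteria, and a dense dose of broth-grown cells probably supplies what a mutant could not make from flake food. Even a large defect can disappear completely, so that strain never reaches your follow-up. Start every strain low, and deal with slow growth by measuring it.

1. Try the parent at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL. Include uninoculated larvae and a known defective strain if you have one. Take the lowest dose giving dependable emergence, with 10³ as your default.
2. Wash overnight cells and dilute them serially in sterile water. The volume you need is target density × final volume ÷ stock density. For 50 mL at 10³, dilute a 10⁹ CFU/mL suspension 10,000-fold and include 500 µL. Plate some to check.
3. Put all twenty through that dose with the same food ration. Use 10⁸ as a rescue test, either alongside or later on the hits.
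4. Count CFU in the water on several days and in washed larvae, including the fourth instar. This tells you whether your laggards really fall behind.
5. Score adults, stalled larvae, dead pupae and days to emergence. Analyze adulthood with a binomial mixed model, treating independent experiment and shared vessel as random effects.

Poor emergence with normal counts points to a metabolic contribution, which you should confirm by restoring the gene. Recovery at 10⁸ fits compensation by bacterial biomass. Poor emergence with low counts could simply mean too few bacteria, so try intermediate doses. A strain that turns out not to multiply in your water is unsuitable for a low start.

This advice rests on limited mosquito work, and neither the mechanism nor the best density is settled. Your pilot and the paired doses will tell you how it applies to midges.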